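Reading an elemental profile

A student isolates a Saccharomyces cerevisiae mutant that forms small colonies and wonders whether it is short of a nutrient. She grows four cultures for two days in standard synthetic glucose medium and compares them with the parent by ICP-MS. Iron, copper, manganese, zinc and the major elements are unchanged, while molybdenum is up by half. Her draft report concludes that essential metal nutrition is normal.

The raised molybdenum is the clue. Although yeast does not need Mo, defective iron uptake can increase it while essential metal totals stay normal. She should first suspect iron deficiency, including that caused by poor copper supply, with mitochondrial dysfunction the main alternative. Low Fe or Cu would also warrant follow-up, but neither is required.

She should test chelator sensitivity, iron-regulon induction and glycerol growth, then see whether added iron or copper restores growth and normal Mo. Because this marker rests on little evidence, a fet3Δ control should accompany her cultures.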